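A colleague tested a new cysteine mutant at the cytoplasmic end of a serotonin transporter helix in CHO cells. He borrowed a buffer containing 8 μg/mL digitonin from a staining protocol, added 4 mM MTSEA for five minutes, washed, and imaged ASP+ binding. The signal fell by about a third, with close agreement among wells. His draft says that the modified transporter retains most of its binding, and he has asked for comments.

Most readers would accept that such a large excess of a permeant reagent had modified everything, and would assign the remaining signal to modified protein. However, the same result would appear if a third of the transporters were modified and lost all binding. MTSEA can reach cytoplasmic cysteines poorly without adequate permeabilization, and agreement among wells shows only that the conditions were reproducible.

The essential revision is a digitonin titration. He should cover zero to beyond 25 μg/mL, testing 1 μM to 5 mM MTSEA for five minutes at each dose. Every curve needs its own reagent-free control, since detergent itself can reduce the signal. The working dose is the lowest that gives maximal inhibition while those controls retain fluoxetine-sensitive ASP+ fluorescence at the plasma membrane. Accumulation of the transported dye APP+ should be nearly gone at that dose. He should also verify that the parent construct reacts far more slowly.

If inhibition deepens with digitonin, access limited his original measurement. He can argue for retained binding only if inhibition levels off short of completion with both detergent and reagent.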